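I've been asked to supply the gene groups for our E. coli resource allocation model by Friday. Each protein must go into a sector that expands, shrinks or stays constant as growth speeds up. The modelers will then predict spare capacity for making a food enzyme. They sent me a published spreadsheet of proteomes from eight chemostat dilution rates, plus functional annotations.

Normally one would sort genes by this spreadsheet's slopes, but single-study slopes often have the wrong sign, and the model would inherit misassigned sectors.

I'll collect all suitable steady-state datasets and fit log copy fraction against growth rate in each independently. With slopes k and standard errors SE, my sorting value becomes Σ(k/SE²)/Σ(1/SE²), so precise estimates count most.

Then I'll repeat everything on progressively larger random samples of conditions, tracking how strongly slope correlates with functional class. If that association is still climbing at the end, I'll warn the modelers that noise probably still blurs their sectors.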